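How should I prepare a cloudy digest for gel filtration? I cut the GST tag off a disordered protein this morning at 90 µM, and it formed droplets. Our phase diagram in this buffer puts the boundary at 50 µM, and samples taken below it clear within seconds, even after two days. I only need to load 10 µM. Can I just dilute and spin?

Yes. Dilute ninefold with the same buffer at the same temperature, check that the droplets are gone, spin briefly and load the supernatant. Dilution fails for proteins such as yeast Edc3 and Pat1, which condense below 1 µM and also resist salt. Those call for arginine, added early, before the droplets mature. Your target is fivefold below your measured boundary, and even old droplets dissolve readily, so you need no additive. Just stay under 50 µM if you concentrate the fractions afterwards.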